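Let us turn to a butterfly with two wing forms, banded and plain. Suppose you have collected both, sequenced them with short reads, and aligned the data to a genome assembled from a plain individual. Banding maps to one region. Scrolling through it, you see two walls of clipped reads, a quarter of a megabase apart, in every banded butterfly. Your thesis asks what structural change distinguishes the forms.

A hasty answer, a quarter-megabase rearrangement, could get both the size and the location wrong. Imagine that banded butterflies simply have a few extra kilobases at the first wall. The aligner has no home for those reads. If some contain a little repeat that also occurs at the second wall, it may put them there and clip the rest. The wall is straight because the match always ends at one base. It follows banding because only banded butterflies supply those reads. Yet the chromosome there is perfectly normal.

How do you find out? Take homozygotes of each form, amplify across each wall from clean flanking sequence, leave time for very long products, and read them end to end. Next, paste the allele you find into the reference and align everything again. If it is the whole story, both walls fall, including the one you never edited. Otherwise, recheck your assembly or look for another variant.

Plenty of walls are real breakpoints, and we have little evidence on how often they mislead, so test each one.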